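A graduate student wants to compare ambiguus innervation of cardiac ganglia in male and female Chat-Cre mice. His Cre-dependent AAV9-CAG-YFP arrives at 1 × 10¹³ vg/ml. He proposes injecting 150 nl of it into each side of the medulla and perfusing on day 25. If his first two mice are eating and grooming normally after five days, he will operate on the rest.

Question 1. What can the five-day check tell him?

It shows only that the mice recovered from surgery. AAV in the ventrolateral medulla can reportedly trigger sudden illness two to three weeks after injection. By then, his entire cohort could be injected, with none ready for perfusion.

Question 2. What should he inject instead?

He should dilute the virus 1 in 10 with cold sterile PBS and give 50 nl at three points, spaced about 300 µm along the right nucleus, pausing five minutes before each withdrawal. Since vg = titer (vg/ml) × volume (nl) × 10⁻⁶, the dose on that side drops from 1.5 × 10⁹ to 1.5 × 10⁸ vg. One side is enough to label cardiac ganglia.

Question 3. How will he know that this dose is suitable?

He must test it, because no dose-response curve exists. He should follow his first mice to day 25, checking weight, respiration and activity daily against preset humane endpoints, then stain heart sections for YFP and PGP9.5. Late decline calls for less virus, whereas dim axons call first for better detection.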